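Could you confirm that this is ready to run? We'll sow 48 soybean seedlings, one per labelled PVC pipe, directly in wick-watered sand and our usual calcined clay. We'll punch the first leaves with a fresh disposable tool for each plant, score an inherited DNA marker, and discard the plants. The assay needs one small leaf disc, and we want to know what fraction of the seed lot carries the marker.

Carry-over between samples is the common concern in genotyping, but a fresh punch for each plant takes care of it at collection.

Your plan does resemble those in which the growing vessel alters the organism and so biases what is measured. Soybean in unlined PVC columns of this kind has grown stunted and shallow-rooted, and nobody knows why. Anyone measuring growth should use polyethylene sleeves, even for shoots alone, and prove the clay through to maturity.

Your seedlings may well be smaller too. But their genotype was fixed before sowing, and a small plant gives the same marker call as a large one, with enough leaf for a disc. You need nothing from them afterwards. Go ahead with the pipes you have, sample every seedling, and run your normal assay.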